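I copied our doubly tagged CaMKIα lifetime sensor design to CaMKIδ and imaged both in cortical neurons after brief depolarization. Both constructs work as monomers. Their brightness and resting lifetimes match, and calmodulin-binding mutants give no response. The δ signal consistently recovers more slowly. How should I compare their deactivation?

The usual approach is to compare fitted decay times, which can mislead when tags disrupt a multimer in only one isoform. That is the worry with CaMKII, whose lasting activity requires phosphorylation between neighbouring subunits. Your CaMKI sensors work as monomers, so they have no such assembly to lose.

Go ahead and fit each baseline-subtracted recovery to A exp(−t/τ), check the residuals, and compare τ across independent cultures under matched stimulation and temperature. Report the difference with its confidence interval. A reliably longer τ supports slower δ deactivation in these conditions.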